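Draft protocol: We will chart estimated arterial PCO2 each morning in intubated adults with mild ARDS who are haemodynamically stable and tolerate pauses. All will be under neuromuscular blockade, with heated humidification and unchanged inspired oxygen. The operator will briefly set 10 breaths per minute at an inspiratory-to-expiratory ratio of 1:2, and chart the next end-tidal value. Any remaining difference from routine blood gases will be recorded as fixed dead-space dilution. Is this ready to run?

Comments: Breathing efforts could spoil a slow exhalation, but the blockade removes that concern.

The weak point is labelling whatever survives one adjustment as irreducible. Where several slow processes hold a reading down, giving time to one leaves the others unfinished, and their contribution is mistaken for a permanent offset.

Your longer expiration lets slow lung units empty. It gives no extra time at full inflation, when gas probably mixes, approaches venous PCO2 and reaches reopened units. Prolonged expiration alone appears to close only part of the gap, so you would tend to chart values that are too low and call the remainder fixed.

Adding an inspiratory hold closes essentially all of the average gap, even in non-severe ARDS. Delete the dilution entry and amend the procedure as follows.

1. Record the ordinary end-tidal value, and draw any routine blood gas just before the manoeuvre.
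2. Apply your proposed settings, which give a 4-second expiration, and hold at end-inspiration for 10 seconds.
3. Release and read the end of the first exhalation, confirming a plateau.
4. Restore the previous settings, and don't average immediate repeats.
5. Chart the reading as about 1–2 mm Hg above arterial, with an SD near 3. These figures rest on few patients, so check them against your gases.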